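How long must you watch before saying that nothing happened? The soil bacterium Bacillus subtilis raises a stress alarm within minutes when its energy production is blocked. With mycophenolic acid, which probably works indirectly by draining certain nucleotides, the alarm takes hours. An observer expecting the first pace misses it.

Enzymes that burst bacteria can be equally deceptive. A normal one quickly clears a cloudy suspension, while an altered one may seem idle for an hour before doing the same job. The chemistry differs, but in each case a quick example sets a cutoff that a slow one cannot meet.

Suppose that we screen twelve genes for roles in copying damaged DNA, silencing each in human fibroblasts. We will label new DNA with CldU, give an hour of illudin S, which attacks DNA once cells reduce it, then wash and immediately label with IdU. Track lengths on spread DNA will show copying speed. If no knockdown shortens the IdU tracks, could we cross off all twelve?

This screen takes a single snapshot just after starting a chain of events, and such snapshots understate whatever arrives late. The drug resembles the indirect stressor, and the second label is the enzyme assay stopped too soon. Cells with a real weakness could still be copying at almost full speed, so useful genes would be thrown away.

Illudin S takes hours after its removal to reveal that weakness, probably because the damage itself forms slowly. Give CldU for 30 minutes before the drug, and wait about three hours after washout before 30 minutes of IdU. That interval is workable, though not a proven optimum. Accept that the two tracks will be separated, and compare their median lengths. Include equally timed drug-free samples, and trust a negative only if a known vulnerable line, such as PCNA-K164R, shows shortening alongside it.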